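Dear Tomas,

A hasty reader would call the protease inhibitor PAI-1 resistant to copper. In the concentrated ammonium sulfate used to preserve it, it certainly looks so. Lower that salt, however, and copper inactivates it much more readily. The salt possibly stabilises the protein or weakens copper binding.

The antibiotic-degrading enzyme KPC-2 misleads in another way. Ordinary phosphate buffer competes with its substrate, probably in the binding pocket, so the enzyme seems inefficient despite well-fitting curves. Both measurements depend on something added only to keep conditions steady.

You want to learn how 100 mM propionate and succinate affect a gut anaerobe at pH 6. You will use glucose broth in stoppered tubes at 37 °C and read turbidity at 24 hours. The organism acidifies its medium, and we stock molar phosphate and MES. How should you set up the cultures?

Holding a condition steady invites a generous dose of stabiliser, and anything that plentiful can alter the response being measured. Your buffer would stand where the ammonium sulfate and phosphate stand above. The direction has to be learned separately: here, strong phosphate can exaggerate inhibition, possibly through ionic strength, and make a mildly helpful acid look harmful.

Even when 100 mM phosphate alone is harmless, it can turn partial inhibition by propionate into arrest, and slight stimulation by succinate into severe inhibition. Therefore grow each acid and an acid-free control with 0, 10 and 50 mM phosphate, in three independent cultures. MES would need the same test. Set each complete medium to pH 6 and remeasure after growth. Express blank-corrected turbidity relative to the control at the same buffer level. Keep the weakest buffer that limits drift to 0.2–0.3 units, provided adjacent levels agree. If drift is too large, cut the glucose before adding buffer.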